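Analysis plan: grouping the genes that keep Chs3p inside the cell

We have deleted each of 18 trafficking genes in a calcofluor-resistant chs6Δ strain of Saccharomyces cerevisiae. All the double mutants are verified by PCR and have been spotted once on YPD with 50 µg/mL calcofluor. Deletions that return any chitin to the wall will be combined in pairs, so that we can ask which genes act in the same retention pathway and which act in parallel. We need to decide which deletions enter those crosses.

We will choose parents using neutral-buffered synthetic complete (SC) medium with about 50 µg/mL calcofluor. YPD at that dose can hide partial suppressors, which could remove a minor pathway from our map. Raising it to 100 µg/mL can inhibit trafficking mutants with no extra chitin, which could add a false pathway. Cells reportedly make more chitin on SC, and this may bring weak effects into view.

1. For each liter, sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Cool, then add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, because the dye precipitates in unbuffered SC. Add Fluorescent Brightener 28 to 50 µg/mL. Pour matching dye-free plates.

2. Pilot wild type, chs6Δ, chs6Δ apl2Δ (strong positive), chs6Δ apl6Δ (weak positive) and chs6Δ apl1Δ (nonspecific sensitivity control). The supporting evidence is thin and comes from one background, so we will adopt the lowest dose that separates our weak positive from chs6Δ while sparing the nonspecific control.

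3. Spot tenfold dilutions of all strains beside these controls. Incubate at 30°C and score on days two and three.

4. Retain every strain with reproducible, dye-dependent inhibition relative to chs6Δ, even if it appears only on SC. The YPD plates will serve only to help distinguish strong from weak suppressors.

5. Measure chitin in candidates and doubtful negatives. Extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes, wash the pellet, and digest with chitinase at pH 6.0 and 37°C for 18 hours. Assay N-acetylglucosamine with borate and dimethylaminobenzaldehyde at 570 nm against 0–2 mM standards.

6. Calculate nmol/mg as concentration (mM) × digest volume (µL) ÷ cell mass (mg), and normalize to wild type.

7. Cross only deletions whose chitin exceeds that of chs6Δ across independent experiments. Use fractionation before claiming that Chs3p itself reaches the surface.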